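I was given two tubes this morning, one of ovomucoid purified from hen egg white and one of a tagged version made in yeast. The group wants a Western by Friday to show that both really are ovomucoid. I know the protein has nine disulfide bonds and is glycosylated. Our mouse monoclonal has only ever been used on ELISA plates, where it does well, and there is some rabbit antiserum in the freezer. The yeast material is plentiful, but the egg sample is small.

My instinct is to spare the disulfides and work out conditions on the yeast protein. That would tell me only how to detect the yeast protein. I remember that 1C4, a monoclonal against Ara h 2, picks up non-reduced recombinant but can fail outright on the roasted-peanut form unless reductant is added. Nine disulfides and a happy history on plates are no assurance here. Some egg sample has to go into testing both treatments.

I will make a 4× stock with Tris at 200 mM and pH 6.8, SDS at 4%, glycerol at 40%, a speck of bromophenol blue and DTT at 300 mM, plus a matching stock lacking DTT. Two proteins in two buffers makes four tubes. Mixing three volumes of sample with one of stock brings DTT to 75 mM where present. All four get 95 °C for 10 minutes, and I will load 2 µg per well, with the reduced pair at the far side so that DTT cannot creep across.

I want three gels. The first is for Coomassie, so I know protein is there. The second goes to nitrocellulose for the monoclonal, initially at 1:1,000, then alkaline phosphatase anti-mouse at 1:5,000 and BCIP/NBT. The third I will blot with the rabbit serum and its own secondary, since its many epitopes should make it more forgiving.

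The egg lanes choose my protocol. If the reduced one has a band where glycosylated ovomucoid belongs, that supports identity even with nothing in the non-reduced one. If dye and serum find protein that the monoclonal misses, I will suspect the epitope before reporting anything missing or misfolded. I also won't read an egg-to-yeast ratio from the signal.

I cannot assume DTT will win. The peanut case concerns one antibody, its mechanism is unknown, and other antibodies need their target's bridges intact. My four tubes should show which applies.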